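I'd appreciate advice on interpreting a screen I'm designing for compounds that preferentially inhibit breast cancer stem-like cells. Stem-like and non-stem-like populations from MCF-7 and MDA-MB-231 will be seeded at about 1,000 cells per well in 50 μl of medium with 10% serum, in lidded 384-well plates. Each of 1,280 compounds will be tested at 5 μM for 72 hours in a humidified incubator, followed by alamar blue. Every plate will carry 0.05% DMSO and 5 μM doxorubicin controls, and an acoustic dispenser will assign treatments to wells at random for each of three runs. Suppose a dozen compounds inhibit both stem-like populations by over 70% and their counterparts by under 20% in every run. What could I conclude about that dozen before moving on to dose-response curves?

Your stem-like cells will spend three days attached in 10% serum, which can encourage them to drift toward a non-stem state. They meet the compound early, though, and drift would tend to make the populations more alike. If they had converged before the compounds acted, you would struggle to get over 70% inhibition against under 20% in both lines. Drift is more likely to cost you hits than to create these.

A cell in an edge well also experiences more evaporation, but lids and humidity limit that, and fresh randomisation makes it very unlikely to favour the same dozen every time.

Finally, a faster-dividing cell will look more sensitive to a cytostatic compound. Producing your gap that way would need a large growth difference in both lines, which is unlikely if the stem-like cells are the slower ones, as they often are. Your DMSO and doxorubicin wells will help you judge that.

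You can fairly call the dozen reproducible hits that preferentially reduce viable-cell signal in the stem-like populations of both lines at 5 μM over 72 hours, and take them into dose-response curves. Alamar blue doesn't separate killing from arrest or metabolic suppression, and loss of self-renewal would need a later sphere-forming assay.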